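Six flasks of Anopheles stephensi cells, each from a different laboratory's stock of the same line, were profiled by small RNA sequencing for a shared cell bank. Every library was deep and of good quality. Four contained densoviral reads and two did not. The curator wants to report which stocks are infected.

Reporting two clean stocks could put infected cells into circulation. Read counts reflect viral RNA multiplied by how efficiently each stock converts it into small RNAs. That efficiency can be high in one infected stock and essentially zero in another, so a zero product cannot establish zero virus at any depth. Such misses occur, though their rate is unmeasured. It follows that the curator must assay the virus itself. Mark both stocks undetermined, then test DNA from all six by PCR for two viral regions and a host gene, with positive and negative controls. Classify them from those results.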